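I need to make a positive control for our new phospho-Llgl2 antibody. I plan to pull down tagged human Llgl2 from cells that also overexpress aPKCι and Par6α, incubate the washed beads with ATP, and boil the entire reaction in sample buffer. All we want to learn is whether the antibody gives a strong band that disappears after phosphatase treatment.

The usual approach is to put ATP straight onto washed beads, and its flaw is that it can mislead you about what releases the kinase. At 16 °C, most aPKCι–Par6α comes off Llgl2 within minutes with ATP alone. Load the beads with ADP and Mg²⁺ beforehand, and efficient release needs active Cdc42 and a Crumbs3 peptide too. If I were asking whether those regulators matter, I would preload.

But I only want phosphorylated Llgl2, and the whole reaction goes into sample buffer. The same proteins reach the gel whether the kinase has let go or not, and I won't be inferring anything about its departure. Holding the complex together would gain me nothing.

So these are my steps.

1. I'll lyse the cells cold with protease and phosphatase inhibitors, capture Llgl2, and wash the beads into kinase buffer containing 10 mM MgCl₂.
2. I'll set aside a third without ATP. It may already carry phosphate from the cells, so it can't be my negative control.
3. I'll give the other two thirds 100 μM ATP, starting with 30 minutes at 30 °C.
4. I'll wash half of those beads free of ATP and inhibitors, then treat them with lambda phosphatase in its Mn²⁺-containing buffer. That is my negative control.
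5. I'll boil all three samples in SDS buffer and run equal shares.
6. I'll block with BSA and probe with the new antibody, and also for the tag, so that lost protein can't pass for lost phosphate.

I'm looking for a band at the size of Llgl2 that is strong after ATP and absent after phosphatase, with similar tag signals throughout. The ordinary kinase reaction suits that purpose, so I'll add ATP directly and freeze the product in aliquots.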